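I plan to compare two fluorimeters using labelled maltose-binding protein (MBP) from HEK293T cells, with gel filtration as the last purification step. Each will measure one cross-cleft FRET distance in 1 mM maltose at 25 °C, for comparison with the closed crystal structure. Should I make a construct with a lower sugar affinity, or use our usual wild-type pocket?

Free dye is the common worry, but your gel filtration removes it. More interesting is that you're adding a ligand to a protein whose host may have provided one. A hidden supply shrinks the contrast between treated and untreated samples, much as a heavy dose of bacteria probably brings mosquito larvae ready-made nutrients and hides a mutant strain's defect. Wild-type MBP can indeed leave these cells closed, apparently holding a ligand that outlasts washing and ion exchange. Anyone needing the open state should use W340A, with 10 mM maltose to close it.

That error, however, needs a supposedly empty sample, and you have none. You want only the closed distance, and the protein reads closed whichever ligand it holds. Keep the wild-type pocket, saturate it with 1 mM maltose as planned, and measure the same batch on both instruments.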